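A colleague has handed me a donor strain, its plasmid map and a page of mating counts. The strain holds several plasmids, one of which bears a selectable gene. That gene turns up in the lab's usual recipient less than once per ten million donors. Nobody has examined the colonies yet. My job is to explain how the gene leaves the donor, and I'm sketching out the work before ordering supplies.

The low frequency matters, because selection could be pulling out transpositions or fusions. Which of these I recover may depend on the recipient, even among recA⁻ laboratory E. coli. Exhaustive sequencing from our usual strain would leave that bias intact, so my most important decision is to share the colonies among strains. The supporting evidence comes from a single donor, the mechanism is unknown, and experience elsewhere is mixed. I'll treat it as something to check.

First, I'll choose three counterselectable recipients of different lineages, probably DH5α, HB101 and something outside K-12. Each of four independent donor cultures gets mated with all three side by side.

Second, I'll score 20–30 colonies from each recipient for the gene and every replicon, sampling all the matings. For a 95% chance of seeing a class at proportion p, I need ln(0.05)/ln(1−p) independent colonies, so 29 covers a class at one in ten. That assurance applies only within the recipient sampled. I'll report the strains individually even if their frequencies match, and recruit another if their products differ. None of these proportions tells me natural rates.

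Third, I'll compare long reads from each class against the donor's plasmids. Modest growth with gain of the gene points to transposition, while two replicons in one molecule mean fusion. A solitary replicon might still have had help arriving.

Fourth, I'll transform representatives into one plasmid-free background and repeat the mating, using a common recipient alongside each product's original one. A leap of several orders of magnitude would suggest that rearrangement was the bottleneck and conjugation itself is efficient. No colonies would suggest helper dependence. The first-round frequency divided by the conjugative plasmid's own frequency approximates how often the rearrangement occurs.

Finally, I'll test the original gene-bearing plasmid by itself, with the candidate helper, and with a transfer-defective helper. I can claim dependence if only the intact helper permits transfer. Every negative gets a detection limit.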